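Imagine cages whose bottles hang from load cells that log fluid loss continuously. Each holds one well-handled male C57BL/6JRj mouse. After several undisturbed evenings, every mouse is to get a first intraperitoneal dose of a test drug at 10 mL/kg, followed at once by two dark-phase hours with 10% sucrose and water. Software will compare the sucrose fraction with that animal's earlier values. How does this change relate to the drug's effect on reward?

With sucrose intake S and water intake W, preference is 100S/(S + W). An unfamiliar injection adds water, E, whatever instrument records it. Assume S stays fixed, which is approximately true after saline. Preference becomes 100S/(S + W + E). Taking S = 2, W = 0.05 and E = 0.45 mL moves it from 98% to 80% without any drug.

Handling leaves E intact, whereas repeated injections shrink it. Therefore, inject vehicle before daily sessions until injected-day water matches undisturbed evenings. Then test drug against concurrent vehicle, comparing S and W separately before interpreting the fraction.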